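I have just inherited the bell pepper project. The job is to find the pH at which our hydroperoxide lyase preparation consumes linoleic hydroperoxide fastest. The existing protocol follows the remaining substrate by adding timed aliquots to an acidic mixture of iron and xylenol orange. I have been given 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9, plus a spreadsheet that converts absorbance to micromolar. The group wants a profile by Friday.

My first concern is the spreadsheet's conversion factor. This is a FOX assay, and its slope depends on the buffer and pH of the sample, even after all that acid goes in. Differences can approach twofold. Measuring disappearance does not rescue me, because a steeper slope turns the same substrate loss into a bigger absorbance drop. With one factor, I would probably flatter the upper pH of each buffer, and repeating the runs would just repeat the error.

So I need six curves, each with its own blank, made from the very bottles I use for the reactions and at the same strength. I will leave phosphate out because it ties up iron.

I already have linoleic hydroperoxide, which makes it the natural standard. If supplies run short, I can measure it alongside cumene hydroperoxide in my buffers, then multiply later cumene equivalents by (cumene slope / linoleic hydroperoxide slope).

I will make the reagent just before use, with 0.29 mM xylenol orange, 2.0 mM ferrous sulfate and 440 mM perchloric acid in 9:1 methanol/water. Starting at 70 µM substrate should keep me in the linear range. The more sensitive 110 mM acid version flattens beyond roughly 20–35 µM, and it would not spare me any curves.

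Each well gets 30 µL of standard, reaction or enzyme-free control and 150 µL of reagent. After 15 minutes at room temperature, I read at 570 nm and fit each linear region separately. Since I am following a loss, substrate consumed = (control absorbance − sample absorbance) / that condition's slope. I compare initial rates only after this conversion.

What remains uncertain? The buffer effect has no settled explanation, and the sparse evidence comes from cumene hydroperoxide. I will therefore check that an independently prepared dilution of my substrate reads correctly in all six solutions. Where ultraviolet background allows, I will verify those dilutions at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), remembering that the two assays are only known to agree at pH 6.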